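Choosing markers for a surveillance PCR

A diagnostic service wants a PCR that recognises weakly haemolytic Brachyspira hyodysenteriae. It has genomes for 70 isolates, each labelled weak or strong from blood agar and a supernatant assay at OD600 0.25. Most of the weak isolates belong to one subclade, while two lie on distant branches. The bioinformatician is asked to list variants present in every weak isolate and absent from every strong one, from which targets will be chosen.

The usual approach is to accept the labels and filter the variants, but these labels may include false weak calls. Some strains are weak on agar and at OD600 0.25, yet fully haemolytic near 0.55. They can carry the variants typical of strong isolates, so just one in the weak group can eliminate a useful marker under a rule of perfect separation. Settle the phenotypes first.

1. Begin retesting with the two distant isolates and a member of the weak subclade, then cover the remaining candidates.

2. Grow independent cultures to OD600 0.25 and 0.55, within about 0.05, with a strong reference and known weak control matched at each. With a different medium or photometer, choose the harvests from pilot growth curves.

3. Assay supernatants on washed sheep erythrocytes. Using the absorbances of sterile broth and detergent controls, calculate percentage lysis as 100 × (sample − broth)/(detergent − broth). Dilute saturating samples.

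4. Test each isolate against the reference at each density separately. Correct for multiple comparisons, and consider whether the gap is large relative to control variation.

5. Keep the weak label only where lysis is clearly lower at both densities. Relabel isolates that catch up as strong in capacity, flagged as density dependent. Treat candidates lacking the denser measurement as unresolved.

6. Run the variant search with the revised labels, then repeat it without flagged isolates to see whether the list is stable.

Never relabel the distant isolates merely because their genomes resemble strong ones. That makes the association circular and could conceal an independent origin of weakness. Conversely, if all confirmed weak isolates share a lineage, the markers may simply identify ancestry.

How often false weak calls occur is unknown, and 0.55 is not a validated threshold, so harvest later where activity is still increasing. Neither the phenotype nor the resulting PCR establishes whether an isolate causes disease.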